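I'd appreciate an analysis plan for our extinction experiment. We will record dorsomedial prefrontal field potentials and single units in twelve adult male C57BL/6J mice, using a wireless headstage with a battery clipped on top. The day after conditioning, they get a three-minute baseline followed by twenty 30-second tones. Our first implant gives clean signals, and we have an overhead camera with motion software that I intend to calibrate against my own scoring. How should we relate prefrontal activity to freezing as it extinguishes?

The battery on top of the head is what concerns me. Even adult males may prop such a device on the floor or wall, nose down or head tilted. Freezing and rest then look alike, to you as much as to the software. Counting those bouts could hide extinction, and excluding them loses real freezing. The evidence is only qualitative, with no established safe weight or benefit from habituation, so first find out whether your mice are scorable.

1. Weigh the headstage, battery, connector, and cement together. Make the assembly as light, low, and centered as possible. If bout alignment is essential, consider a counterbalanced tether and commutator.

2. Most importantly, pilot before implanting the rest. Add a side camera and film habituated, unconditioned mice, with and without the device, for the entire length of your extinction session. Compare locomotion, immobility, and propping time.

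3. If the device brings propping, or immobility beyond day-to-day variation, reduce or support it and pilot again. Calibrate only with normal posture. After conditioning, confirm that immobility starts low and climbs with the tone. Report ambiguous time separately, and see whether extinction holds with it counted either way.

4. If ambiguity is still common, report no freezing from these mice. Put a device-free cohort through the same protocol for behavior, and compare tone-aligned activity with baseline in the recorded animals. You will give up alignment to individual bouts.

5. You can also examine strong 4 Hz episodes, which have been linked to freezing. Apply a zero-phase 2–6 Hz filter to the field potential and take the Hilbert amplitude envelope. Mark where it exceeds the median plus one median absolute deviation, both taken from your baseline before the first tone. Verify a distinct spectral peak and a rise in 2–6 Hz power divided by 1–100 Hz power during conditioned tones. Call these episodes a neural state. The threshold is unvalidated as a freezing detector, and using it to argue that prefrontal activity encodes freezing would be circular.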